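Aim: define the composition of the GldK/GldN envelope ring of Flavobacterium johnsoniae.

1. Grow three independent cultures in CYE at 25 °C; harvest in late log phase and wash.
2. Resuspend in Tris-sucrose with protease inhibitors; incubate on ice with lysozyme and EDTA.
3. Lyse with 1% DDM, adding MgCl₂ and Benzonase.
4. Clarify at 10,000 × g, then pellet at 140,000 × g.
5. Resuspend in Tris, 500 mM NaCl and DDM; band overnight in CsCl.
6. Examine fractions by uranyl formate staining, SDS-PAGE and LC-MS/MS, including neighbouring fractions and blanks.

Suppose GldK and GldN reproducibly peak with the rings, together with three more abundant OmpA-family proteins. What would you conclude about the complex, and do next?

Banding together shows that proteins travel in particles of similar density, so the question is what else could carry OmpA-family proteins through this preparation. Many have a domain that binds peptidoglycan. Lysozyme on ice may open the cells while leaving substantial wall fragments, which neither DDM nor Benzonase will digest. Large pieces would leave in the clarifying spin, but smaller ones could pellet at 140,000 × g with their bound proteins. If the rings are also attached to those fragments, everything would band together without the OmpA proteins ever touching GldK or GldN.

Free protein carryover is less convincing after pelleting, high salt and a gradient, and nucleic acid bridging is unlikely after Benzonase. Detergent-resistant outer membrane remains a possible carrier, however. Neighbouring fractions and blanks would not expose either kind of shared carrier, and independent cultures would reproduce it faithfully. Negative staining could easily show handsome rings while thin wall fragments go unnoticed. The greater abundance of the OmpA proteins is not evidence of membership, since they are plentiful in the envelope and MS intensity is a poor guide to stoichiometry.

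Losses matter too. Detergent and salt may strip real partners, so the absence of GldL, GldM or GldJ would describe only the isolated particle.

I would conclude that GldK and GldN are very likely ring components, while the three OmpA proteins are co-purifying candidates with a substantial risk of being passengers on residual wall. Next, split the ring fraction, exchange it out of CsCl, and incubate it warm with or without mutanolysin, confirming digestion by muropeptide release. Then reband both and repeat the microscopy and MS. If intact GldK/GldN rings separate from the OmpA proteins, those proteins are unlikely to be core subunits. If they stay together, direct association becomes more plausible, though shared membrane could still explain it.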